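Single-cell Raman spectroscopy is meant to tell, from scattered light, whether bacteria respond to an antibiotic. Susceptible cells can shift their spectra in opposite directions, however, so their average looks untreated and suggests resistance.

Female-to-male abundance ratios are meant to find DNA repeats marking a sex chromosome. Copies on other chromosomes enter both counts, so a good marker can score almost one. Both figures lose a strong difference by merging unlike parts.

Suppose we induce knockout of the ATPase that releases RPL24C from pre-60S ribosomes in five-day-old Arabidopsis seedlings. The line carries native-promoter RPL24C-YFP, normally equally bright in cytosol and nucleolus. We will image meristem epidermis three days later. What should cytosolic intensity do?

This figure is also a merger. Bound protein is the marker we want, while free protein can dilute its gain, like the extra repeats, or oppose it, like the contrary bacteria. Neither analogy gives the direction, but in these roots the signal falls, for unknown reasons. Anyone awaiting the rise seen in yeast and human cells will miss the block.

1. Use YFP-NOG1-1, which is normally nucleolar and, judging from yeast, leaves particles only after RPL24C.
2. Check that uninduced cytosol is dim.
3. Image induced and control roots identically at three days, scoring a gain in background-subtracted cytosolic intensity.
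4. Confirm RPL24C enrichment in cytosolic 60S gradient fractions by mass spectrometry.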